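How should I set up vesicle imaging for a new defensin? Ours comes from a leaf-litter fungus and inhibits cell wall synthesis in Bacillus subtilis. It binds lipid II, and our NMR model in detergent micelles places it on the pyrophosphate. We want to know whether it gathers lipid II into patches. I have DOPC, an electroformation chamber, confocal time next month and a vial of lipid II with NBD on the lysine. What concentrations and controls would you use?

**Best answer:** Move the dye to the far end of the undecaprenyl tail. If your defensin engages the pentapeptide, NBD on the lysine can hide clustering completely. Your model cannot exclude this, because micelles can misrepresent the interface.

Phosphorylate omega-azido undecaprenol and convert it with MraY, MurG, UDP-MurNAc-pentapeptide and UDP-GlcNAc. React 0.1 mM of the resulting azido-lipid II with 0.3 mM NBD-alkyne, 0.1 mM copper sulfate, 0.5 mM THPTA and 1 mM ascorbate in 1:1 water/methanol, overnight in darkness at room temperature. Purify on DEAE cellulose and quantify by phosphate assay.

Electroform DOPC with about 0.4 mol% probe in 300 mM sucrose. Add the vesicles to defensin in 300 mM glucose on BSA-coated slides, excite at 488 nm, and look for patches that untreated vesicles lack.

Then confirm assembly without dye, using atomic force microscopy on bilayers with and without 1 mol% native lipid II. Evidence for the position effect is thin, and tail dyes could disturb tail-binding ligands, so try both probes and compare their binding with native lipid II before accepting a negative.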